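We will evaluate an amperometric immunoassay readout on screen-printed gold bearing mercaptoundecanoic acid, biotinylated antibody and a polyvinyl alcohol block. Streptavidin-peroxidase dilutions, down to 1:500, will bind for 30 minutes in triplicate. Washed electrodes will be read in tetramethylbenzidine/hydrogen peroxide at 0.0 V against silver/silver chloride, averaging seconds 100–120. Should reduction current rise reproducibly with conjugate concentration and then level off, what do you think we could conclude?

Mercaptoundecanoic acid anchors the antibody to the gold, its biotin captures streptavidin-peroxidase, and polyvinyl alcohol limits adsorption elsewhere. The retained enzyme uses hydrogen peroxide to oxidise tetramethylbenzidine, which the electrode reduces again at 0.0 V. By 100 to 120 seconds, the charging current has decayed, so the signal mainly reflects enzyme turnover near the surface.

One might ask whether direct reduction of peroxide, or of tetramethylbenzidine that has oxidised spontaneously, could supply the current. Both are minor with fresh substrate at this mild potential. More decisively, every electrode receives the same substrate, so these reactions would add a common baseline and could not produce a rise with conjugate concentration. Washing removes free conjugate, leaving retained peroxidase as the source of that rise.

A reproducible rising curve would therefore show that the readout works: the surface retains active enzyme, the coating allows the mediator to exchange electrons with the gold, and current reports the amount of label over the rising range. The plateau marks the point where extra conjugate gives no extra signal under your 30-minute incubation, whether binding sites or the detection reaction set that ceiling.

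Plot the triplicate mean currents and their spread against concentration, and take the most dilute conjugate that reaches the plateau as your starting working dilution for developing the full immunoassay.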